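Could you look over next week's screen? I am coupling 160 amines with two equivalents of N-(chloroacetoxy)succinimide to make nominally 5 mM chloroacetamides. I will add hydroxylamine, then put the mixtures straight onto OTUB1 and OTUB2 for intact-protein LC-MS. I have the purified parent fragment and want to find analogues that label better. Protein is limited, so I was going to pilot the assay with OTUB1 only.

Pilot both. Hydroxylamine travels into the assay and can erase one protein's MS signal while sparing its close homologue.

Give each enzyme four treatments: DMSO, hydroxylamine alone, quenched amine-free reaction mixture and unquenched amine-free mixture. Use screening concentrations, with 0.5–1 µM protein in 25 mM HEPES pH 7.5 and 50 mM NaCl, for 24 hours at 4 °C. Compare absolute intensity as well as masses.

If the signal holds, quench a library aliquot just before use at the concentration you tested, since no generally safe level is known. If it drops, screen that enzyme unquenched, provided its unquenched blank stays mostly unmodified. Chloroacetylation appears in steps of about 76 Da. If neither condition works, reduce the ester or purify the products.

Check conversion, then screen at 50 µM alongside DMSO-only and reagent-only wells. Keep analogues whose expected single adduct beats the purified parent at 50 µM, and reject any that label repeatedly. Rank within each enzyme and quench condition, confirm with purified compounds, and assess selectivity separately in lysate.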